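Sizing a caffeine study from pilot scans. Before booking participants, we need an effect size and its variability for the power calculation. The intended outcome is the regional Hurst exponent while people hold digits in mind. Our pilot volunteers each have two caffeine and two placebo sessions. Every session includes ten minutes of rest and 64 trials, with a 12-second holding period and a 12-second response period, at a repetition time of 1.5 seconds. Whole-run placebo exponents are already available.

1. Define the effect between series that have been processed alike. A holding-period exponent requires joining short excerpts, and this alone tends to raise H, sometimes by a few tenths, to around the level of segmented rest. Subtracting the available whole-run placebo value could therefore badly exaggerate the effect. Doubling an assumed effect cuts the calculated sample to about a quarter.

2. Extract eight volumes at every holding onset and concatenate them chronologically, under both caffeine and placebo. Repeat for responses. Each region then supplies 512 points per phase and session, so length cannot explain a difference.

3. Split rest into eight-volume excerpts and concatenate these in shuffled order. Ten minutes supplies only 50, so trim every task series to 50 excerpts as well. This gives a matched, 400-point reference.

4. Apply detrended fluctuation analysis. Accumulate the mean-subtracted values, remove a second-order polynomial from each window of size s, and take the root-mean-square residual as F(s). Average F(s) across each person's repeat sessions by region and condition to reduce noise. Regress log F on log s over one small-scale range that is linear everywhere. The slope is H.

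5. Calculate within-person caffeine-minus-placebo differences in prespecified regions, and base the power calculation on their mean and standard deviation. Inspect the same contrast for responses and segmented rest to judge whether it is specific to holding. Averaging over the brain would dilute local effects.

6. Test the pipeline before committing money. Permuting volumes should bring H to roughly 0.5, though permuting excerpts need not. Expect a spectral exponent near 2H − 1, with departures possible under nonstationarity.

7. Record the pilot's own joined-minus-intact difference, because the rise is thinly documented and may vary with timing and engagement. Reasonable but unproven controls are to fit intact runs over identical scales and to sample rest with the task's timing.

8. Register the outcome as an index of short-scale temporal structure. The excerpts can contain adjacent events and are too brief to establish long-range memory.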